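Dear student,

A hasty reader sees DNA running fast on a urea gel and decides that it has cut itself. Yet leftover salt lets some intact, guanine-rich strands fold tightly enough to run with the cut product. The band holds both, and catalysis gets all the credit.

Plant geneticists can be fooled too. When an insertion interrupts both copies of a site, primers meant to detect the intact site may amplify a related locus of equal length. The plant seems to retain a copy that it lacks. In both cases, whatever reaches the expected position receives the expected name.

Now to your plan.

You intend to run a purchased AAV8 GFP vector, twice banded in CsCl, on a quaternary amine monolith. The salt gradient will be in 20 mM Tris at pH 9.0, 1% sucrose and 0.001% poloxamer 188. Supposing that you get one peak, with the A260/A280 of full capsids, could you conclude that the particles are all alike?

Your peak, like those bands, records only where material arrives. Your counterpart of the folded strand or related locus is a full capsid with its VP1 N-terminus turned outward. It has the normal genome and density, and without magnesium it largely coelutes with normal capsids. You would overstate uniformity and keep particles that, on limited evidence, transduce less well.

The remedy differs, though. The DNA gel needs metal ions removed, whereas your column needs them added. With 10 mM MgCl₂, these AAV8 particles form their own late peak. Put that much in both gradient buffers, since the customary 2 mM is unverified for AAV8, but dilute the sample without it. Run to about 250 mM NaCl and keep the late peak out of your pool. Expect little extra deamidation there. Identify it by testing intact particles with an antibody to the VP1-unique region, using capsids heated at 60°C for 15 minutes as the positive control.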